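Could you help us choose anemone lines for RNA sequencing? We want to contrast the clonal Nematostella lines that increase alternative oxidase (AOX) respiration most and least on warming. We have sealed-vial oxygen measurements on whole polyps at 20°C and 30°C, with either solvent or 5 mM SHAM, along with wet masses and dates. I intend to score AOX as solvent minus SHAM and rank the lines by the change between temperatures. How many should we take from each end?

Postpone the selection until you can rank the lines by what SHAM removes in the presence of cyanide. At your dose, SHAM alone may nearly triple oxygen use in unstressed polyps, and heat can abolish that rise. Your top lines might simply be those most stimulated when cool.

1. Compare SHAM with solvent in your existing cool runs, because not every laboratory sees stimulation. Equal rates could still mask opposing effects.
2. Titrate SHAM with and without KCN, choosing the smallest dose giving maximal inhibition under KCN.
3. Give each line solvent, SHAM, KCN or both at each temperature, using about ten polyps per group. Equalise solvent, pH and timing, and include polyp-free vials for every treatment.
4. Calculate apparent AOX capacity as rate(KCN) − rate(both). It may exceed the solvent rate, since cyanide can also stimulate consumption.
5. Estimate each line's change with warming, adjusted for mass and date, and sequence the extremes that separate beyond their uncertainty.

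Describe these lines as differing in apparent capacity, because normal AOX flux remains unmeasured.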